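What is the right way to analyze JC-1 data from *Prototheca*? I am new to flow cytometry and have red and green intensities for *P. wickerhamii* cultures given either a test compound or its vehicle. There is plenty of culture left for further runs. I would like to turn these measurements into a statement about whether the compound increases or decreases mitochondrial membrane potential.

Start by finding out what a known depolarizer does to the signal. Normally red/green falls as potential is lost, but in this species CCCP can push it upward, which would ordinarily be called hyperpolarization. That finding has a narrow basis, and its cause and usual size are unknown, so your own controls must decide.

1. Prepare vehicle, compound and CCCP samples in one session with identical staining. Use several CCCP concentrations if you can, and leave some treated cells undyed for background.
2. Subtract background and compute R = red/green. Within each replicate, compute F = R(sample)/R(vehicle). Plot each color separately to see which moved.
3. Judge CCCP before anything else, as this step matters most. If its F is clearly under 1, the standard interpretation holds provisionally. If F is around 1 or higher, or you have no CCCP sample, give no direction. Reading the scale backwards is also unjustified, because staining may be unrelated to potential.
4. At the same dose and time, test separate aliquots with propidium iodide for membrane integrity and DCFH-DA for oxidation. More oxidation makes mitochondrial involvement more plausible, while leaky cells may simply stain differently.
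5. Get electron micrographs if possible. Mitochondria can be damaged without an obvious ratio change.
6. Before saying that potential rose or fell, confirm it with a different potential-sensitive probe that passes its own uncoupler control. Neither oxidation nor structure can tell you the direction.

If compound and CCCP both raise the ratio, report the fold increase as a possible mitochondrial perturbation, adding that it does not establish whether or which way potential changed. With only your current data, give the ratios and explain that the assay was unvalidated and is known to have responded paradoxically in this species.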